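A recording pipette is meant to report how a cultured neuron naturally fires. Yet sealing it on sends out a calcium wave that leaves some neighbours more excitable for minutes, so early recordings overstate their activity.

Colony counts are meant to report stress survival. Yet yeast mutants lacking the sugar trehalose die during dilution in saline, probably from osmotic shock, and so are undercounted. In both cases, preparing for the measurement changes the cells.

**Exercise.**

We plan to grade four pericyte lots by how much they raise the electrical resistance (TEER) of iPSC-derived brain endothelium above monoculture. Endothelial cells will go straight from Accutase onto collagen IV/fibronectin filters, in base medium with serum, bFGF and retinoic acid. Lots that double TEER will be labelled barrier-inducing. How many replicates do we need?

**Solution.** Every grade depends on recently handled cells, whose reaction can pass for their normal state. Replating corresponds to sealing or dilution, and monoculture TEER to the distorted reading. These particular cells can lose half their resistance when plated this way, and pericytes restore it. A lot could therefore pass just by relieving plating stress, however many replicates agree.

Fix the baseline first. Seed with the ROCK inhibitor Y-27632 at 10 µM, even though the cells were never frozen. At 24 hours, remove it from both compartments, and only then move the inserts over pericytes. Run duplicate filters from at least three independent differentiations, read them daily for a week, and credit induction only for gains above that control.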